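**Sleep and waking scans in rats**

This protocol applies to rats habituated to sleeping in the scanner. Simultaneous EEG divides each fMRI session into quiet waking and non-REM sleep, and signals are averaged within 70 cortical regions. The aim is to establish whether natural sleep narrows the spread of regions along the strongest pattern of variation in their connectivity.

Most people would first run a diffusion embedding once, with normalized angle and 10% density. On coarse atlases, that can leave real narrowing undetected.

1. Preselect cosine at 10% density as the main analysis, since it may be more sensitive.
2. Also run normalized angle at 10%, 50% and 90%, since weaker connections may carry the change. Hold alpha at 0.5, as tuning it achieves little.
3. Compare the first gradient's maximum minus minimum between states under matching settings, and publish all versions. This advice is unproven in sleeping rats, so check that the versions point the same way.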